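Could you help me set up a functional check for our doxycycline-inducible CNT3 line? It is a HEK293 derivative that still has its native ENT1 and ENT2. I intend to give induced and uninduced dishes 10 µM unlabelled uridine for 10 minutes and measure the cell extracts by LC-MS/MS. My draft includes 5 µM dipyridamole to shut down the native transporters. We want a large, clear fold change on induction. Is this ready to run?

I would start with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1, in place of dipyridamole. Blocking both native transporters can roughly double the induced uridine signal while raising the control about fourfold, costing you half your fold change. NBMPR tends to keep controls low, and omitting the inhibitor is nearly as good.

LC-MS/MS counts the cells' own uridine along with yours, so closing the exits may trap it in uninduced cells too. That explanation is untested and the evidence comes from one cell system, so check your line first.

1. Run induced and uninduced dishes in triplicate with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole.
2. Give each condition its own uridine-free blanks. A raised blank suggests retention of endogenous uridine.
3. Normalise to protein and divide induced by uninduced. Leave blanks unsubtracted, because they can be half the control signal and subtraction destabilises the ratio.
4. Adopt the condition with the highest ratio.

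Repeat this for any new substrate. With gemcitabine, dipyridamole can give the widest ratio.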